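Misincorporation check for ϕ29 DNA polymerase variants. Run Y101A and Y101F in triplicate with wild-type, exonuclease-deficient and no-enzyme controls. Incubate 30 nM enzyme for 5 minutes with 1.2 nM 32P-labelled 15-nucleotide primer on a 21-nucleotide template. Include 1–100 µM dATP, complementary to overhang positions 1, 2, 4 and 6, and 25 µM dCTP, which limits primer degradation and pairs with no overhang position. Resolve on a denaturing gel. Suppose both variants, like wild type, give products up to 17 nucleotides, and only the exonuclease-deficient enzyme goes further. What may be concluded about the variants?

Correct insertion of dATP at overhang positions 1 and 2 takes the primer from 15 to 17 nucleotides. Neither supplied nucleotide pairs with position 3, so any longer product requires an error that survives proofreading. The exonuclease-deficient enzyme shows that such products can form and be detected on this substrate.

One concern is that the variants might copy a six-nucleotide overhang too poorly to reveal their errors. To hide a substantial defect, they would need to spend little of the incubation engaged at position 3. However, both reach 17 nucleotides, so they bind and extend this DNA. Enzyme exceeds primer 25-fold and there is no trap, so a variant that dissociates can return repeatedly. Correct insertion at micromolar dATP takes roughly seconds or less, against 300 seconds available, leaving room for considerable slowing. Weak activity would be a serious concern only if most primer remained unextended even at the highest dATP concentration.

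Nucleotide exhaustion through repeated insertion and excision is also unlikely. At a rough one cycle per second, 1.2 nM primer would consume about 0.4 µM dATP in five minutes. That could matter at 1 µM, but is negligible at 100 µM, where errors are most strongly driven.

The remaining limit is that the gel reports the balance of misinsertion, excision and mismatch extension. Excision normally outruns mismatch extension by a wide margin, so a partly weakened exonuclease could still give a clean stop at 17.

The supported conclusion is that Y101A and Y101F, like wild type, show no detectable stable misincorporation at up to 100 µM dATP on this template. Both retain enough combined nucleotide selectivity and proofreading to avoid the errors seen with the exonuclease-deficient enzyme. This does not establish identical error rates or exonuclease activities.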